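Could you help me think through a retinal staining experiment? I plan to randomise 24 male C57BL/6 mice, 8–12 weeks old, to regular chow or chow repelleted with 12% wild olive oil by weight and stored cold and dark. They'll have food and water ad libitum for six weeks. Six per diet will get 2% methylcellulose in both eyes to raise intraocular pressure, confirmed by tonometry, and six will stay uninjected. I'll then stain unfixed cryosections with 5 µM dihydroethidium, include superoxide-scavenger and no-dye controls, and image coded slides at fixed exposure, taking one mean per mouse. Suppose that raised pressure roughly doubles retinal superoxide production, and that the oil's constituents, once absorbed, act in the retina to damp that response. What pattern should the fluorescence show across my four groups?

Superoxide oxidises dihydroethidium to a product that fluoresces red in nuclei, so greater production gives brighter retinal nuclear layers. Other oxidation products and autofluorescence also contribute, so doubling superoxide may give somewhat less than double the raw signal.

The oil does make the chow richer, by roughly a fifth in calories per gram, and could change intake or weight. To alter your pattern, that would have to shift retinal superoxide by an amount approaching the pressure effect. Mice partly compensate by eating less of a denser food, and six weeks at this moderate fat level is unlikely to cause the marked obesity or diabetes that might produce such a shift. Injected and uninjected mice also share each diet, so you measure each pressure response against its own baseline.

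Expect both uninjected groups to show low, similar fluorescence. Injected mice on regular chow should be brightest, at roughly one and a half to two times their controls, with signal in the ganglion cell layer and the inner and outer nuclear layers. Scavenger-treated sections should be much dimmer, and no-dye sections nearly dark. Injected mice on wild olive oil should be dimmer than injected mice on regular chow, falling between that group and the uninjected baseline, and closer to baseline the more strongly the oil damps the response.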